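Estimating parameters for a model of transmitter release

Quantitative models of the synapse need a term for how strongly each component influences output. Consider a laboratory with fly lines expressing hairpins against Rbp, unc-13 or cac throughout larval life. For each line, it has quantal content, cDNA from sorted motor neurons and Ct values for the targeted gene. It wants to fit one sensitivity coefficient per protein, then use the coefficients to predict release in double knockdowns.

Such measurements come from neurons that have had days to adjust their gene expression. During that time, partners of the target may decline too. Rbp RNAi can roughly halve unc-13 mRNA, remove nearly as much Unc-13A protein as unc-13 RNAi does, and reduce cac and Rim. Fitting release against the target alone folds all those losses into the Rbp coefficient, and a double-knockdown prediction may then count Unc-13 twice. Off-target checks offer no protection against this error.

The essential remedy is to measure all the relevant partners in every line. Assay Rbp, unc-13, cac, Rim and, space permitting, stj. Effects need not be reciprocal, so one line cannot stand in for another, although each direct knockdown provides a benchmark. Models covering firing or behavior also need Shaker, Shab, Hk, qvr and SKIP, with eag or para as a check for global decline.

Controls should share the driver, transgenes and insertion site, and preferably express a non-targeting hairpin. Quantify the reporter and Dicer-2 separately to establish comparable transgene expression.

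For each gene, let Q = E^(control Ct − knockdown Ct), with E the per-cycle amplification factor. Using stable references, relative expression is Q/√(Q_αTub84B × Q_EF1α). Set replication from biological variance so that reductions of 30–50% are detectable. Retain lines with moderate knockdown, which can have severe release defects.

Treat a partner as constant only if its confidence interval excludes an important reduction. Verify reductions by immunostaining, totaling the signal inside each Brp-marked active zone.

Any line with partner loss enters the model as a combined perturbation. Test whether the coupling is biological with a mutant or non-overlapping hairpin. Separate coefficients may require restoring the partner or finding a manipulation that leaves it intact. This coupling is documented only narrowly, without rescue, so its size and its share of the phenotype must be established in the lines being modeled.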